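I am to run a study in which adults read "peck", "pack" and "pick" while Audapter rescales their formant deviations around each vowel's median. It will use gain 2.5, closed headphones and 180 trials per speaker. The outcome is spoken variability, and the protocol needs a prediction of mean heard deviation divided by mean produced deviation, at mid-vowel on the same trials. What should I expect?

People might worry that speakers will adapt, but both halves of the ratio come from the same trials, so adaptation changes them together. What gives me pause is taking a setting for the delivered effect. Things turned down or off often retain much more activity than advertised. In this software, gain 0 can leave about half the measured deviation, probably because tracking and filtering errors dominate once the intended signal becomes tiny.

That problem requires an attempt to shrink the signal, though, and my gain is 2.5. I am enlarging deviations, and Audapter does that accurately at this setting. The shortfall under attenuation gives me no reason to adjust it. I'll predict an average ratio near 2.5, with modest differences between speakers, enter 2.5 as the gain, and run the protocol as written.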